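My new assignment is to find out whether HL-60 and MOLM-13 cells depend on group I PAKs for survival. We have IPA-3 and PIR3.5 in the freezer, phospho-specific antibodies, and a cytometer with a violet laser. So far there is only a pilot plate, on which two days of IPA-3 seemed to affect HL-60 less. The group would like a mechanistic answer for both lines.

Most people would run both compounds and call the extra death with IPA-3 the PAK effect. In HL-60, however, I should expect 20 μM PIR3.5 to kill most cells by 48 hours, far more than IPA-3. That expectation rests on limited evidence, so I will test vehicle and both compounds at 5, 10 and 20 μM in each line at one density.

Wherever PIR3.5 is toxic, I will report it, subtract nothing and draw no conclusion about how IPA-3 kills. I will order an unrelated PAK inhibitor and knockdown reagents now.

The pilot difference could simply reflect accumulation. After one hour, I will read unstained cells at 405 nm excitation and 450 nm emission, then compare (treated mean − untreated mean) / diameter³.

At two hours, before dying cells lose PAK, I will blot phospho-PAK2 Ser141, phospho-cofilin Ser3 and their totals to see whether inhibition and death occur at similar doses. I will judge knockdown by residual phospho-PAK, and credit PAK only if comparable independent suppression reproduces the death.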